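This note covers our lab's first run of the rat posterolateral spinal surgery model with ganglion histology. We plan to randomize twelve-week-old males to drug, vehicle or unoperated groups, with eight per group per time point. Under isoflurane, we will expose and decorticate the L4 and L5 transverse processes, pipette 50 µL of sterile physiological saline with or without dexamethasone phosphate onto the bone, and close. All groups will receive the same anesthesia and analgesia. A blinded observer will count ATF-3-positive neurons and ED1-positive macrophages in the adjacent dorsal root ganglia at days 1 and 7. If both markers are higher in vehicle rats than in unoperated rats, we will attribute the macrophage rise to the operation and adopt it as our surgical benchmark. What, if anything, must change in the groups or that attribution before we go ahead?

The attribution would fail if something other than the operation separated vehicle rats from unoperated rats. Isoflurane and analgesics can alter inflammation, but all groups receive both. Age and sex are fixed, allocation is randomized, counting is blinded, and each time point has its own controls.

The saline is the remaining difference. A single 50 µL dose of sterile isotonic fluid, placed on bone in an open wound, should disperse and be absorbed without compressing or chemically injuring a ganglion. It also belongs in the benchmark, since drug-treated rats receive the same volume. A dry surgical group would therefore add little.

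Exposure, muscle retraction, bleeding and decortication could each contribute, and injury to small dorsal ramus branches could induce ATF-3 without direct ganglion damage. All of these are parts of the operation, however. An exposure-only sham would be needed to attribute the effect specifically to decortication, which is not the claim. Similarly, ED1 can rise through activation of resident macrophages or recruitment of new ones, but either is a response to surgery.

Timing could separate the markers, because ATF-3 is induced quickly whereas macrophages accumulate over days. Sampling at days 1 and 7 accommodates that lag, so a weak ED1 response on day 1 would not undermine the model. Dexamethasone may suppress inflammation locally or systemically, but that cannot affect a comparison between two groups that never receive it.

Nothing needs to change in the groups or the attribution. If both markers are higher in vehicle rats, the rise in ED1-positive macrophages can be attributed with high confidence to the operation as performed and adopted as the benchmark. The macrophage difference will probably be clearer at day 7, although its size is uncertain in a first run.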